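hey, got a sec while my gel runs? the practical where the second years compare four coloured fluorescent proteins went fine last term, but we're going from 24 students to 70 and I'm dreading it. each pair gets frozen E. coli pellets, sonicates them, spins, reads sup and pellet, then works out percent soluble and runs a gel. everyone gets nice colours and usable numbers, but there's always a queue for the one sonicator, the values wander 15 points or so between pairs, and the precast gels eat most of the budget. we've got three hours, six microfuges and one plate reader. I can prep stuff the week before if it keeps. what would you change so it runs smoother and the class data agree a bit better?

I'd ditch the sonicator, which causes the queue and probably much of the scatter. Freeze identical pellets from one culture per protein, and have students add 300 µL of B-PER or BugBuster with lysozyme and nuclease for 20 minutes. Freeze-thaw with lysozyme is cheaper, if less consistent. Percent soluble may drop, since sonication can disperse fluorescent aggregates into the supernatant. That doesn't always happen, so trial all four both ways first, with mEGFP to check lysis is complete.

Give each pair two proteins, so everyone fits in one ten-minute, full-speed spin. Have them read 100 µL each of total lysate and supernatant, since resuspending pellets adds error. Use shared plates with blanks and preset gains.

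Hand-cast 12% gels keep for a week wrapped damp in the fridge, and three pairs per 15-well gel means twelve gels. Skip boiling and you can usually see the bands glow under blue light without staining.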